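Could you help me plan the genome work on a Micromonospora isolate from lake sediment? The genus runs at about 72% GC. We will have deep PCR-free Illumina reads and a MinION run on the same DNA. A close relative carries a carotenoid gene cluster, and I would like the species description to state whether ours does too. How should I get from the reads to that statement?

The natural first move is to run Unicycler and search its output. However, it uses long reads mainly to resolve a short-read graph, and above about 70% GC such hybrids can omit entire clusters despite deep sequencing. This is established in Pseudonocardia with older nanopore reads. Labs report differing results, so test your Micromonospora.

Aim for about 70× long-read coverage. Discard reads under 500 bases or below mean quality 9, and assemble the remainder alone in Canu. Polish with Illumina reads in Pilon if you use older chemistry. Annotate both assemblies and align their nucleotides, ignoring duplicated ends and contaminants.

If the hybrid lacks regions that long reads cover continuously, adopt the Canu assembly plus any read-supported sequence unique to the hybrid. Otherwise, keep the hybrid.

If neither contains the carotenoid cluster, map raw long reads to the relative. Coverage throughout indicates presence. Write "absent" only if the cluster has no specific coverage while its flanks are well covered. For anything unresolved, write "not detected in this assembly" and name the assembler.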